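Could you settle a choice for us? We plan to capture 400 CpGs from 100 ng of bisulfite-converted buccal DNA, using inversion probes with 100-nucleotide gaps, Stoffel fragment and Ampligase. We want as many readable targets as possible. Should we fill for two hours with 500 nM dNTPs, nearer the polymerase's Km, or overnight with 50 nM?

Your first option drives one step harder on the assumption that product will follow. Where reactions compete, extra drive can favour the wrong one. Polymer chemists find that surplus short diamine crosslinker lowers a network's softening temperature, probably because it curls into rings instead of joining chains.

Your correct circles compete with empty and chimeric ones, so the faster fill could leave good probes looking useless.

More dNTP can mean fewer inserts here, for reasons still unproven. Take the second option, filling for 16 hours at 50 °C. Other labs' results are mixed, so first sequence a pilot at 5, 50 and 500 nM. Among conditions rich in insert-containing reads, keep the one covering most targets, and expect perhaps half of an unbalanced panel to be usable.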